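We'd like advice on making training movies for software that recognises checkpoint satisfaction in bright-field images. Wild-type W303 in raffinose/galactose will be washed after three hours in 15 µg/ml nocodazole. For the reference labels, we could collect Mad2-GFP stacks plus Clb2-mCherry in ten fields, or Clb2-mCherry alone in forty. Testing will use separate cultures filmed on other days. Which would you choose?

Overfitting is the usual fear, but your independent test cultures should expose it.

They won't expose a label that means something other than its name. Whenever a process can restart either through completed repair or through failure of a fading restraint, labelling the restart merges the two. After washout, the shrinking number of unattached kinetochores probably lets APC/C turn on by chance. Software trained on Clb2 alone would learn to call these escapes satisfaction, and could score well against equally mistaken test labels.

Take the ten fields. In these conditions, a fall in Clb2 is no evidence of a satisfied checkpoint, since roughly three in five complete degraders still have kinetochore Mad2 when they start. Begin filming in G1. Deconvolve and maximum-project the Mad2 stacks, apply a Laplacian-of-Gaussian filter, and use each cell's maximum as its index. At the onset of Clb2 decline, label cells above 1.1 times the highest G1 index as slippage, and those below as satisfaction.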